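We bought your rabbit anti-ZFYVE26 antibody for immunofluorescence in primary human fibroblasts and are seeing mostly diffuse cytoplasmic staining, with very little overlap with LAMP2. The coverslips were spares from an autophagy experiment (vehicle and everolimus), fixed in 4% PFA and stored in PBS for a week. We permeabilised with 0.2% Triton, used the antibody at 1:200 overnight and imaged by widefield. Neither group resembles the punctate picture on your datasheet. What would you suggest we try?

We suggest staining freshly fixed, amino-acid-starved cells with gentler permeabilisation. ZFYVE26 (spastizin) is largely cytosolic in fed cells and moves to lysosomes on starvation, through PI3P and the Rag GTPases. mTOR inhibitors can instead remove even the basal puncta, possibly by trapping mTORC1 on lysosomes. Everolimus may do this in fibroblasts, so diffuse staining could be genuine in both of your groups.

1. Set up a positive control for recruitment. Rinse fresh cells twice and incubate them in EBSS without everolimus for one to two hours, alongside fed cells. Fix immediately in 4% PFA for 10 to 15 minutes and stain within a day or so, since storage can weaken staining.

2. Compare detergents. Triton can extract lysosomal membranes and associated proteins, so try 0.05 to 0.1% saponin, keeping it in the blocking and antibody solutions with 1 to 3% BSA. If LAMP2 also looks weak or diffuse on your existing coverslips, sample preparation becomes the leading suspect.

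3. Reduce the diffuse signal. Cytosolic protein and out-of-focus light can hide faint puncta, so use confocal imaging or deconvolved stacks. If necessary, extract with 0.02 to 0.05% saponin for about 30 seconds before fixation to release the soluble pool.

4. Check the background. Titrate the antibody at 1:100, 1:200 and 1:500, and include secondary-only and unstained coverslips. Older fibroblasts accumulate autofluorescent lipofuscin in lysosomes, which can mimic real puncta, so a far-red secondary is helpful.

The quickest test uses four coverslips, fed and starved, each with Triton or saponin, all co-stained for LAMP2 and imaged at identical settings. Puncta appearing only after starvation point to nutrient state, while improvement with saponin in both groups points to extraction. Expect some cytoplasmic signal to remain, and only some LAMP2 structures to be labelled.

If starved cells still look diffuse despite crisp LAMP2, test specificity with ZFYVE26 siRNA for 72 hours or with deficient cells. Signal that persists after confirmed depletion is nonspecific. In that case, please send us the lot number and images so that we can investigate and compare your conditions with those used for the datasheet.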